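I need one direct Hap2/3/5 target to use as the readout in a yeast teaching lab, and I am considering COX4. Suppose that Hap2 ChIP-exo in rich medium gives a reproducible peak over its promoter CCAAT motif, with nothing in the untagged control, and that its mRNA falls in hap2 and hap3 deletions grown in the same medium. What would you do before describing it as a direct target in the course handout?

The peak sits on the CCAAT motif of a gene that needs the complex for normal expression. That combination is good evidence of direct regulation, and you can read it in the ordinary way.

Extra work is called for when someone wants to label a responsive gene indirect because its promoter has no peak. ChIP-exo can miss around a third of occupied Hap2/3/5 sites, so such a gene warrants a look at other ChIP datasets and sometimes a footprint or a motif mutation. Your argument involves no missing peak, and sites overlooked elsewhere take nothing away from one detected here.

To prepare the handout, follow the usual steps.

1. Display the replicate ChIP-exo tracks above the untagged control, all on a comparable scale. Students should be able to see that the signal recurs and requires tagged Hap2.
2. Mark the motif and the COX4 transcription start site on the same figure. Remember that a CCAAT motif can lie on either strand.
3. Plot COX4 mRNA in the wild type and both deletions, showing the biological replicates. If you use RT-qPCR, normalize to reference transcripts that are stable in those strains.
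4. State the growth medium, so that it is clear that binding and expression refer to the same condition.
5. Explain what each observation contributes. The peak places the complex at the promoter, the motif accounts for its position, and the mutants show that expression depends on it.

You have no need to survey additional binding maps, set up UV footprinting or edit the promoter for this claim. With the results you describe, present COX4 as a direct target of Hap2/3/5 and use it as the class readout.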